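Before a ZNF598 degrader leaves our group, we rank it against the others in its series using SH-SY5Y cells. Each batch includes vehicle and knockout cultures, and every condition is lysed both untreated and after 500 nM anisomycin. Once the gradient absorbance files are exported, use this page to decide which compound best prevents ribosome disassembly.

1. Keep halfmer shoulders out of the ranking. Anisomycin produces them even without ZNF598, so they make good degraders look weak.
2. Quantify polysome, 60S and 80S shares of total ribosomal absorbance. Losing ZNF598 blunts the polysome fall and both peaks' rise, so 80S counts too.
3. Take Δ as anisomycin minus untreated to correct for baselines.
4. Compute 100 × (Δvehicle − Δcompound)/(Δvehicle − Δknockout), so that matching the knockout means complete inhibition.
5. Average the shares that clearly distinguish your controls. Check that they agree, because this score remains unvalidated for degraders.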